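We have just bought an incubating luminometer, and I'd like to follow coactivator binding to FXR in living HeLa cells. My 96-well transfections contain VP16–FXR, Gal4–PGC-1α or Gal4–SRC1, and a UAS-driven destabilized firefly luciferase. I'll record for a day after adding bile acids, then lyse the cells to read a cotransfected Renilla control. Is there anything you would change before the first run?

Yes, try cotransfecting RXRα that has no Gal4 or VP16 attached. Continuous recording relies on the same protein interactions as an endpoint assay, and FXR can need RXR for these even though Gal4 does the DNA binding. Leaving it out risks flat PGC-1α traces with your best agonist, and flat SRC1 traces with weaker bile acids that are really active. Frequent sampling cannot make up for a missing partner.

Use the first plate as follows.

1. Give each coactivator either no RXRα or a range around 5 ng per well, matching total DNA with empty vector.
2. The next day, add vehicle, a strong agonist or a weak agonist, and record for 24 hours.
3. Normalize each trace to its final Renilla reading, then divide by the corresponding vehicle trace. Check whether RXR changes the vehicle traces themselves.
4. Include wells with RXR and empty VP16 to verify that induction needs FXR.

Settle on the least RXR that gives distinct, repeatable responses. Few constructs have been examined this way, so trust your plate on whether yours need it.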